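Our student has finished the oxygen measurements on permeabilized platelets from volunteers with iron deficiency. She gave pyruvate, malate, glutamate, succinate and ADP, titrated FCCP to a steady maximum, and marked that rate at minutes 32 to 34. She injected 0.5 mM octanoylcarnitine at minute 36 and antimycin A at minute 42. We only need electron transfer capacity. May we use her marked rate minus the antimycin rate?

Yes, that calculation is right. There is some evidence that octanoylcarnitine at this dose lowers uncoupled respiration in permeabilized platelets, which matters when capacity is read after the injection. Her window closed two minutes before it entered the chamber, so it cannot have affected the marked rate.

Average the flux over minutes 32 to 34, subtract the stable antimycin-resistant flux, and normalize to platelet count. Report this as electron transfer capacity on pyruvate, malate, glutamate and succinate. You need no further correction or repeat run.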